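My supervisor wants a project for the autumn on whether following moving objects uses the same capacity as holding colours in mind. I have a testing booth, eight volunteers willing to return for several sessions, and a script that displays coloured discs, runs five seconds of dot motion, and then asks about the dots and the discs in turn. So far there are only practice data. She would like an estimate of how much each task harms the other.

The script's order has to go. With tracking tucked inside retention, memory must outlive a task that may get priority, so it can absorb the loss while tracking looks untouched. Calibration alone won't prevent this. Giving both tasks one time course comes first.

1. I'll display the colours and ring five of ten black dots simultaneously, for 1.2 seconds.
2. The rings vanish and the discs turn white, staying still and visible through five seconds of motion. All objects remain at least 2.5 degrees apart.
3. Motion stops and both probes appear at once. One dot is ringed, a target half the time. The colours return, with one replaced by a new colour half the time.
4. Only then does a random prompt request a single answer, so one report cannot disrupt another.

Single-task blocks will look identical, with instructions about which set to ignore.

Beforehand I must calibrate everyone, since spare capacity conceals costs. I'll vary dot speed and disc number over about 50 widely spaced trials and 50 near threshold per task, without shortening this. Aiming at 70% correct should give about 75% after practice.

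Each volunteer then supplies roughly 250 responses per task under each load, single and dual. I'll fit individual logistic regressions with task, load and their interaction. A task's cost is logit(single accuracy) − logit(dual accuracy), where logit(p) = ln[p/(1−p)]. For scale, 0.6 turns 75% into 62%.

I'll confirm that baselines stayed below ceiling and that individuals agree with the group in direction. A one-sided cost would send me back to timing and priority.

The evidence is limited and doesn't isolate timing from response count or target number. Mutual costs could also reflect competition at encoding. If she cares only about storage, separate encoding periods are useful, but unharmed tracking would then prove little.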